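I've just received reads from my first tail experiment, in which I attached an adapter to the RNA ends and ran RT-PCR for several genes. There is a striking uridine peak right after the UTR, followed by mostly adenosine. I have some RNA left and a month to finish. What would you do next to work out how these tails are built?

Use the leftover RNA for ribodepleted RNA-seq, which avoids adapter-anchored, gene-specific PCR. Your present method can produce a large uridine peak that other methods barely see. Neither reprocessing those reads nor cloning that PCR product can exclude a preparation bias.

Aim for several dozen reads entering the tail per gene. Score uridines as a share of reads at each position, and set the counts beside your amplicon counts. If the peak returns in the same place at a similar height, examine base order within single reads. If it does not, label it possibly technical and propose no mechanism.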